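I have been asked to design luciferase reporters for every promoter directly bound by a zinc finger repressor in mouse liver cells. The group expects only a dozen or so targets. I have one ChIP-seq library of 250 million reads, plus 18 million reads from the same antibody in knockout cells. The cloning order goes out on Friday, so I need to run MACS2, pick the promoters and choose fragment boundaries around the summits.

I should choose promoters from peaks called on several ChIP subsets near the knockout's depth. MACS2 scales unequal libraries, but that is not equivalent to sampling fewer reads. Using everything could lose about half the sites, and those reporters would never be built.

Before removing duplicates, I will run `samtools view -b -s 1.1`, then repeat with 2.1 through 5.1, giving five sets of 25 million reads. Each gets called against the knockout at q = 0.05. The evidence for this loss is thin, so I will also call the full library, and set that result aside if it has fewer peaks.

Is the shortlist complete? I will estimate fragment length L by cross-correlation, recall each subset with `-p 0.001 --scale-to large --nomodel --extsize L`, and run irreproducible discovery rate (IDR) analysis on all ten pairs. Peaks consistently passing 0.01 should match the default subset calls. Otherwise I will try other depths until the list settles.

Subsets share their library's artifacts, so ChIP-qPCR against the knockout comes before cloning.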